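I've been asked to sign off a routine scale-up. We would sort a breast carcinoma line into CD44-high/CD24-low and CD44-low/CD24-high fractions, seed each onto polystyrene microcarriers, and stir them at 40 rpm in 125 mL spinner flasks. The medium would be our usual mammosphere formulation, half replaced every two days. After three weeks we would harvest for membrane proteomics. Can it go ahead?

This moves a medium away from the setting where it earned its reputation. A condition may make one cell type dominant just because the others can't survive it, which tells me nothing about whether that type persists once it has a surface to grow on. And although a spinner looks like suspension culture, cells on beads are attached.

I know that ras-transformed mammary cells on plastic can fare badly in mammosphere medium. The stem-like fraction throws off epithelial CD44-low/CD24-high cells by two weeks, and the non-stem fraction dies. In supplemented medium with serum, both can keep their character for around a month. If our line does likewise, I'd have one empty spinner, and I'd be assigning epithelial proteins to stem-like cells in the other.

I can only suspect that. The cause hasn't been identified, labs disagree, and we have a different line and vessel.

So I'll hold the scale-up for a small trial on the same beads. Both fractions, above 99.5% pure, will go into our formulation and into DMEM:F12 (1:1) with 10% foetal calf serum, 10 ng/mL EGF, 10 µg/mL insulin and 0.5 µg/mL hydrocortisone. At 14 days I'll compare viability, cell shape and CD44/CD24 profiles. I'll approve a medium only if it keeps both, with flow checks weekly and at harvest.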